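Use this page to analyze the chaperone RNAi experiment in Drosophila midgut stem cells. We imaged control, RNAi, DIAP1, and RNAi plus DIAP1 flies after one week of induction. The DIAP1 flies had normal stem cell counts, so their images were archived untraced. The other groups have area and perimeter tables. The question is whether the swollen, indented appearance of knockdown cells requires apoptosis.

The DIAP1-only cells were counted but never measured, and normal numbers do not guarantee normal size.

1. Trace the archived images, because DIAP1 can enlarge cells without multiplying them.
2. Compare areas between the two DIAP1 groups. Only additional enlargement with RNAi argues for independence from apoptosis, while matching enlargement leaves it unresolved.
3. Select cells of similar area across genotypes, since indentation rises with size even without RNAi.
4. Compare their form factors (4π × area/perimeter²) as gut medians, so that any deficit against DIAP1 alone reflects shape at equal size.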